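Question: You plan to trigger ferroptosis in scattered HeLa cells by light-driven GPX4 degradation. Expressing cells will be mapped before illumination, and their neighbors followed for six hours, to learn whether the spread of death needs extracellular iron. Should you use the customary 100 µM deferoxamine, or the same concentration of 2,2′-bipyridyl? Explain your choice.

Model answer: The construct's fading fluorescence might seem to confuse the two populations, but the map settles their identities. A subtler issue is that an externally applied blocker can seem ineffective when a barrier separates it from its target. Deferoxamine enters cells poorly, which is probably why it can fail to save triggered cells despite hours of pretreatment. Reports are mixed, so a claim about those cells' own iron requirement should be checked with permeable bipyridyl at 100 µM.

That difficulty requires the iron in question to lie behind a membrane. This question concerns iron outside cells, which deferoxamine reaches freely. Bipyridyl would bind iron on both sides and could prevent the initial deaths, leaving no spread to study.

Use 100 µM deferoxamine as usual, and compare neighbor death over time with vehicle. Fewer deaths around dying triggered cells would support a requirement for extracellular iron.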